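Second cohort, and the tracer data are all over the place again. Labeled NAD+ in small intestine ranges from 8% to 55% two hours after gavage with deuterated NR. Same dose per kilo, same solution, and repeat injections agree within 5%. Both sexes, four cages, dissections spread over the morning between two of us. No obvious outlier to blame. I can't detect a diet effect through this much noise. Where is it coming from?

My best bet is that you are sampling different points along a moving dose. Labeling can vary steeply along the small intestine, and stomach contents affect how far the NR travels in two hours. Mice dosed early may still be full from the night, and two dissectors can easily take different segments. Your repeat injections largely clear the instrument.

First, plot the existing values against dissector, dosing time, actual time since gavage, cage and sex. A split by dissector suggests segment choice or rinsing, while a trend across the morning suggests feeding or timing. Clustering by cage raises my next suspect, the microbiota, which convert NR-derived nicotinamide to nicotinic acid that the gut readily uses. With four cages, though, cage is hard to separate from sex and diet.

If you saved liver or plasma, run that too. Labeling that tracks the intestine points to dose delivery or gastric emptying, whereas steady values point to local sampling.

Next time, fast the animals for four hours, staggering food removal and gavage so each gets the same intervals. Balance diet and sex across a narrow dosing window. Have one person take the same 2 cm at a measured distance from the pylorus, flush it with ice-cold saline and freeze it immediately. Use either whole wall or mucosa throughout, since muscle can dilute the label. Weigh the stomach as a check on the fast, and record labeled NAD+ per milligram as well as percentage.

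Before a third cohort, try this on four to six animals, taking duodenum, jejunum and ileum separately, with adjacent pieces as duplicates. That separates position, handling and animal variation. If cages still differ, mix bedding before starting the diets and use more cages with fewer animals, since cage is your replicate for diet. If matched segments stay noisy, extract the whole small intestine as frozen powder, or dose intravenously if your question concerns synthesis rather than absorption.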